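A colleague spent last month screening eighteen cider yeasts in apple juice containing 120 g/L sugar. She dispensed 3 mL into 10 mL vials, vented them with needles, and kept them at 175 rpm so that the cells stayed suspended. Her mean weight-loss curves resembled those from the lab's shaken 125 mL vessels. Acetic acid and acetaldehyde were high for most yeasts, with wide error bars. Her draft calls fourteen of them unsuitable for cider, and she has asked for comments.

The screen should be repeated with 5 mL of juice and no shaking before any yeast is rejected. In wine must, agitating vials of this size worsens agreement between replicates, probably because of oxygen uptake, and CVs for these two compounds can exceed 25%. Fill volume then decides the direction of the bias. Shaking 5 mL tends to bring acetic acid down, while shaking 3 mL raises it and acetaldehyde far above what wine contains. Either fill can reproduce the mean CO2 curves of larger shaken vessels, so her curves do not validate her chemistry.

Not all labs find the same pattern, and apple juice needs its own check. She should begin with four yeasts and six replicates each in static 5 mL, shaken 5 mL and shaken 3 mL vials, as follows.

1. Sterile-filter the juice and inoculate it with 2 × 10⁶ viable cells/mL.
2. Close the caps tightly, insert 26G needles, and hold the vials at 24 °C.
3. Record weights two or three times a day, divide losses by juice volume, and apply loess smoothing with a span of 0.45.
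4. Take theoretical CO2 as 0.482 × 120, or 57.8 g/L. Record lag at 2 g/L released, then the times to 35%, 50% and 80% of theoretical CO2, each minus lag.
5. Compare end products only after sugar has fallen below 1.5 g/L.
6. Work out CV = 100 × SD / mean for every trait within each yeast. Average across yeasts, then add the averages separately for kinetics and metabolites.
7. Choose the condition with the smallest sums, checking that the CV of total CO2 loss is below about 3%.

Wine's usual 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid are only rough guides for cider, but an excess of both across yeasts suggests too much air. Once the setup passes, she can retest all eighteen.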